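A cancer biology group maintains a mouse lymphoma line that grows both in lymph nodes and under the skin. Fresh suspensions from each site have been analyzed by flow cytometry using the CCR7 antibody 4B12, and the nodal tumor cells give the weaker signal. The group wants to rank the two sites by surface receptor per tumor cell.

Antibody reports accessible sites, so signal is proportional to surface CCR7 multiplied by the unmasked fraction. Nodal CCL19 can shrink that fraction, mimicking receptor loss. Removing ligand brings the fraction toward one, leaving signal proportional to abundance.

It follows that the ranking needs stripped cells. Halve each cold suspension, exposing one half to ice-cold 0.2 M acetic acid plus 0.5 M NaCl for 15–60 seconds and the other to buffer. Neutralize immediately in cold buffered medium, wash twice, and stain together. The background-subtracted gain approximates what was hidden. Support for this is uneven, so confirm that cold CCL19 loading dims your line and that stripping restores staining without harm.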